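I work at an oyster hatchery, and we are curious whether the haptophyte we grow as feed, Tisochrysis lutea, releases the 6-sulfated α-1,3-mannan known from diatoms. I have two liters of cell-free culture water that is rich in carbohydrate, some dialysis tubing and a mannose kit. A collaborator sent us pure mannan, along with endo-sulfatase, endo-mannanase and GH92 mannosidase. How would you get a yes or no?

Most people would reduce the volume, dialyze and add the enzymes. That can give a blank even when mannan is plentiful, because other polymers stay in the tubing and may block digestion. The inhibitor is unknown and the evidence comes from diatom exudate, so build in a check for your alga.

Bind 200 mL of the water to anion-exchange resin and elute in NaCl steps through 2.5 M. Desalt the fractions, acid-hydrolyze a little of each, and keep those rich in mannose. Expect the target near 2 M, although your material may differ.

Digest with each enzyme at 0.01–0.1 mg/mL in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts. Subtract a heat-inactivated control. Your kit would miss the main product, mannose-6-sulfate, so add an exo-acting mannose-6-sulfate sulfatase or switch to the PAHBAH reducing-sugar assay.

If nothing appears, spike pure mannan into both the fraction and buffer. Equal gains support "not detected," though other mannan structures remain possible. A weaker gain in the fraction means "inconclusive" and more purification.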